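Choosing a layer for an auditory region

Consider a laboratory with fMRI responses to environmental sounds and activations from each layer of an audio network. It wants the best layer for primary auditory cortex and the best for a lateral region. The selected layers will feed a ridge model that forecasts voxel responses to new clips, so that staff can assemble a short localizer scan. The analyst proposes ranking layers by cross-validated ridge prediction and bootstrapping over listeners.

The proposal is sound. When a best layer is offered as evidence of what a region represents, it needs checking with both regression and representational similarity analysis, because each can reliably favor a different layer. Here, however, the layer is simply an input to a ridge predictor, so the purpose fixes the metric. Another metric's preference would not change the decision. Select the layer with the best cross-validated predictions, bootstrap listeners to assess its stability, and measure final accuracy on clips that played no part in the selection.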